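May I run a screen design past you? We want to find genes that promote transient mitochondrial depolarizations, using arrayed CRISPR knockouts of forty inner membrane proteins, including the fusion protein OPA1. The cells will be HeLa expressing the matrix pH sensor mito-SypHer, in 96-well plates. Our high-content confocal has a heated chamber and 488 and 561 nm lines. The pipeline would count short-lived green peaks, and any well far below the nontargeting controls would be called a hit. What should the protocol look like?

Your pipeline would give the same score to a knockout that stops depolarizations and one that merely leaves them without a visible pH peak, or flash. The latter happens in cultured mouse embryonic fibroblasts, where OPA1 deletion leaves hardly any detectable flashes despite a roughly normal depolarization rate. Labs have reached differing results, and HeLa cells need their own test. If any of your knockouts behave that way, they will be false hits, so build a potential measurement into the screen.

1. Load the potential dye TMRM at 4 nM and keep the plate at 37°C.
2. Image SypHer at 488 nm and TMRM at 561 nm together, at about one frame per second. Finish each field's movie before moving the stage.
3. Detect events from TMRM alone, as abrupt losses that recover. This matters most, because starting from green peaks would miss every event without one. Exclude focus shifts, try a threshold derived from baseline noise, and confirm that the events stand out.
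4. Starting with a few dozen events per condition, look for a SypHer rise at the same location. Initially accept onsets one frame apart.
5. Calculate depolarizations per cell per minute. Also divide depolarizations with a flash by all depolarizations, and judge that fraction against your nontargeting wells. Don't assume HeLa cells match the near-complete agreement of normal fibroblasts.
6. Where depolarizations are scarce, confirm that the dye loaded and the mitochondria are polarized.
7. Where the fraction is high in both knockout and control, flash counts will do for follow-up under those conditions. Otherwise report both numbers, and compare depolarization depth, resting TMRM signal, resting pH and SypHer's response range before proposing a mechanism.

*Is that certain to work on our plate imager?*

No. A dim TMRM signal could leave real drops buried in your camera's noise. Start with a few control and OPA1 wells. If the drops are clear, run the whole screen in two colors, and if they aren't, move to a more sensitive microscope.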